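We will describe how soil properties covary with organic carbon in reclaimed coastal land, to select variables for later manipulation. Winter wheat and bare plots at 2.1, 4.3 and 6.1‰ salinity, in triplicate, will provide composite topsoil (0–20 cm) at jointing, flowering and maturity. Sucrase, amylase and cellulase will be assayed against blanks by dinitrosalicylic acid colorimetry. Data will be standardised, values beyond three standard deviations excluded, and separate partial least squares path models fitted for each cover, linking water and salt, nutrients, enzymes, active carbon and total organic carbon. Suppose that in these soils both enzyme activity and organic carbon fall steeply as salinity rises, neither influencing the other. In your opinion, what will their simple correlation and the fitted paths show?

Because salinity lowers both variables, your least saline plots will be high in enzymes and carbon, and your most saline plots low in both. A simple correlation includes that shared gradient, whereas a path coefficient reflects what remains after accounting for the other predictors.

Patchiness or a few odd samples could move the coefficients, since each cover has only nine plots sampled three times. However, compositing dampens patchiness, and the noise would have to rival a steep, replicated gradient to overturn the correlation. The paths will be less precise because their predictors are collinear.

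Incomplete adjustment for salt could also leave a positive enzyme path. That would matter if you omitted the direct path from water and salt to total carbon, or if that block mostly tracked moisture. With salinity spanning nearly threefold and driving both responses, it should dominate the block, which you can confirm from the loadings.

I expect a strong positive simple correlation under both covers, negative effects of salinity on enzymes and carbon, and, with the direct salt path included, a much smaller, uncertain enzyme effect compatible with zero. The correlation is valid as description, and salinity is the variable to manipulate first.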